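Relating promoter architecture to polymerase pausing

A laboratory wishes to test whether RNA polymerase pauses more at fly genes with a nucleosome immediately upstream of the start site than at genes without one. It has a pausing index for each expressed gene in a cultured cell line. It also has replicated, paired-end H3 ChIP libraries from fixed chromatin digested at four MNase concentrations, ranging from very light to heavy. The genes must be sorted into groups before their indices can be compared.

The usual approach sorts promoters by nucleosome-sized or total coverage. This puts occupied promoters in the empty group, because even light digestion cuts fragile nucleosomes into short pieces, which are filtered out or swamped. Roughly a quarter of expressed fly promoters could be affected. Steps 1–3 matter most.

1. Override defaults that discard short inserts. Separate fragments under 140 bp from those of 140–200 bp, checking that the boundary lies just below the mononucleosome peak.
2. Pool consistent replicates within concentrations. Convert each size class in each digest to counts per million (CPM) of its own total.
3. Call candidates from the lightest digest's short fragments. Call ordinary nucleosomes from the longer class pooled across digests.
4. Require five fragments per candidate. To exclude ordinary breakdown products, also require either no overlap with an ordinary nucleosome or at least fourfold more short than mononucleosomal CPM in the lightest digest.
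5. Regress log2(short CPM + pseudocount) on log2(MNase concentration), using the median of sample medians as the pseudocount. Remove the slopes' GC trend by LOESS with span 0.1.
6. Plot the corrected slopes against rank, scaling both axes to a range of one. Call the negative tail fragile, up to where the smoothed curve's slope first falls below one.
7. Group promoters as fragile, ordinarily occupied or undetected, using the 200 bp upstream of the start site.
8. Confirm that the fragile group has a light-digest short-fragment peak within the mononucleosomal trough, and that heavy-digest short fragments mirror the ordinary array. Then compare pausing indices.

Missing calls do not prove depletion. Calculate depth as fragment count × 170 bp / mappable genome size, aiming above 240 overall and 1.3 for light-digest short fragments. These population averages neither measure absolute occupancy nor distinguish unwrapped nucleosomes from hexasomes or remodeling intermediates.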